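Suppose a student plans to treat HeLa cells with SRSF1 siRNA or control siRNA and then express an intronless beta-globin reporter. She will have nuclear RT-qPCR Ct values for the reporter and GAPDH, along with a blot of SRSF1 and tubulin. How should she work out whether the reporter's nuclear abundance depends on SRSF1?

Most people would calculate a ΔΔCt fold change, and here that is right.

With efficient primers, each PCR cycle doubles the product, so starting RNA is proportional to 2^(−Ct). Dividing reporter by GAPDH cancels differences in input and gives 2^(−ΔCt), where ΔCt = Ct(reporter) − Ct(GAPDH). Dividing knockdown by control then gives:

Fold change = 2^(−ΔΔCt), where ΔΔCt = ΔCt(knockdown) − ΔCt(control).

This ratio reflects everything that the siRNA changes. That becomes a problem with SRSF3 knockdown in HeLa cells, which also reduces RBM7, ZCCHC8 and MTR4, the subunits of the nuclear exosome adaptor NEXT. The ratio can then mix a direct effect with loss of decay machinery. Her target is SRSF1, and knocking it down in HeLa cells leaves those proteins in place, so the planned blot is sufficient.

She should calculate ΔΔCt for each biological replicate, average the values and convert the mean to a fold change. With SRSF1 depleted, a reproducible departure from 1 supports the conclusion that the reporter's nuclear abundance depends on SRSF1.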